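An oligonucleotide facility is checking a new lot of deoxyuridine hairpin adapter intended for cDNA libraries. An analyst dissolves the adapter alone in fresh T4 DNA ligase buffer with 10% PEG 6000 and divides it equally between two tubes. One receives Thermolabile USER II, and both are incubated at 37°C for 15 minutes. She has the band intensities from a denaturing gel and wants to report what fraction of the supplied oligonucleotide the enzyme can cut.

Most people would compare the intact bands in the two lanes, and that is correct here.

Suppose each lane receives N molecules, and each intact molecule contributes a signal k within the detector's linear range. The untreated band has background-corrected intensity U = kN. If a fraction f is cut, those molecules leave the band, so the treated intensity is T = kN(1 − f). Dividing cancels k and N, giving:

f = 1 − T/U.

This value belongs to the substrate and mixture actually tested. Trouble arises when it is assumed to hold for adapter ligated to cDNA in a heat-inactivated T4 DNA ligase and PEG reaction. Only around a tenth of that product is cleaved unless it is first column-purified into fresh buffer.

The analyst's tubes contain free adapter that has undergone no ligation, and her question concerns that adapter alone. This buffer and PEG concentration permit efficient cutting of free adapter, so no preliminary cleanup is needed. She should calculate f and report it as free-adapter cleavage under the stated conditions.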